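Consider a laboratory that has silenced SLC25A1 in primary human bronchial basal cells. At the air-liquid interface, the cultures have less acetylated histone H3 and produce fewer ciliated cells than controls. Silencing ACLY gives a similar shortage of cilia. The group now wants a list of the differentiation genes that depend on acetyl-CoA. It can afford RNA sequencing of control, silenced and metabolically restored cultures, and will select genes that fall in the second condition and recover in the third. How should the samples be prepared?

The gene list depends on whether the third condition really is restored, so establish that before sequencing. ACSS2 plus acetate is the tempting choice because ACSS2 raises total acetyl-CoA. In airway basal cells with impaired citrate export, however, expect it to leave ciliation unrescued and probably worse. Genes that need citrate-derived acetyl-CoA could then fail to recover and be wrongly discarded.

Prepare the restored condition with citrate.

1. Check for the plasma membrane citrate transporter SLC13A5. Airway basal cells make very little, so you will usually need to express it.
2. Grow transporter-bearing cells with and without citrate, and confirm that intracellular citrate rises. Expect partial recovery with both components and none with the transporter alone.
3. As a benchmark, re-express silencing-resistant SLC25A1 beside the transport-dead R282H mutant at similar protein levels. Recovery with only the wild type implicates transport.
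4. Measure FOXJ1 promoter accessibility and H3K27 acetylation about two days after airlift. At about three weeks, measure ciliated area and FOXJ1 mRNA, and count goblet cells to detect a general block.
5. Sequence banked RNA once sister cultures show recovery. Allow for incomplete return toward control expression when selecting genes.

Whether acetate can substitute is a separate experiment. Vary ACSS2 and acetate independently in control and silenced cells, allowing for benefit or harm. Look up the medium's acetate first, since roughly 2 mM may already be saturating.

The two enzymes probably feed functionally different pools, which a whole-cell assay cannot distinguish. This remains an inference, and ACSS2 overexpression might itself be harmful, as a loss of cilia in control cells would suggest. Acetate does restore histone acetylation in some other ACLY-deficient cells, so each cell type and outcome needs its own test. Describe the final list as genes that depend on the citrate route.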